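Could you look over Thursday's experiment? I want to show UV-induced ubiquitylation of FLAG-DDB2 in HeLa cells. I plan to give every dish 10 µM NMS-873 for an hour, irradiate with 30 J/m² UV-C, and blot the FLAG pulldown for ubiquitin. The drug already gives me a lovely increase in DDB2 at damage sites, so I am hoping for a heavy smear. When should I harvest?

A burst of ubiquitylation needs free ubiquitin, which an hour of p97 or proteasome inhibition probably ties up in existing conjugates. Your pretreatment could therefore weaken the smear even while DDB2 accumulates at lesions.

Leave the drug out of your main samples. Harvest about 15 minutes after UV, using denaturing lysis and nuclease. Because experience differs among labs, run one pretreated dish alongside vehicle to check, each with an unirradiated control. Compare ubiquitin per recovered DDB2, normalized to unirradiated vehicle, and don't count brighter damage spots as evidence of modification.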